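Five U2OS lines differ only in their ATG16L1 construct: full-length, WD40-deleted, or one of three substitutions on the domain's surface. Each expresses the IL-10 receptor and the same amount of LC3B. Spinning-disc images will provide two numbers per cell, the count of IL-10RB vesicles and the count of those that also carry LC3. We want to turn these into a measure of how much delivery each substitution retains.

The usual choice is to stimulate with IL-10 alone, but this confuses a short visit with a failure to arrive. Write the LC3-positive fraction of receptor vesicles as F ≈ b + aτ, where b is chance overlap, a is the arrival rate per vesicle and τ is residence time. When τ is short, as it probably is for IL-10RB, F approaches b in every line.

We must therefore raise τ. Pretreat with bafilomycin A1, starting at 75–100 nM for one to two hours, and maintain it through 30 minutes of about 50 ng/ml IL-10. The drug would drive a to zero if delivery relied on V-ATPase-driven lipidation, but a WD40 requirement does not imply that, and this overlap increases.

If b and τ are similar across lines, they cancel in (F_variant − F_deletion)/(F_full-length − F_deletion), leaving relative delivery. Accumulating autophagosomes raise b, so check it with shifted channels and drug-only cells. Report vesicle totals separately, since WD40 loss lowers them. This model is approximate and lightly tested, so require clear separation of the controls before dividing.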